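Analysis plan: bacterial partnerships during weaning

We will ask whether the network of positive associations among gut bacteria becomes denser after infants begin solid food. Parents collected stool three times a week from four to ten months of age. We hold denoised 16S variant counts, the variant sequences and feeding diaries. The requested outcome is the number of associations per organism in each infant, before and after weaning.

The outcome depends on first establishing which variants belong to one organism. Wrongly combining two removes a node and a real association, while wrongly dividing one adds a node and a spurious association. Ratio behaviour will not settle this. Close partners, the very pairs we seek, can hold a fixed ratio with no residual autocorrelation, and gene copies can drift apart as strains with different copy proportions succeed one another.

Candidates will be pairs strongly correlated within an infant, examined as both reads and relative abundances because either scale can create correlation. We will assign each sequence using a curated gut reference and calculate identity within each pair.

The decisive evidence will come from a BLAST search of both sequences against whole genomes from both assigned taxa and their near relatives. We will tabulate the best full-length alignment for every variant and genome, then apply three rules.

1. Tightly covarying variants found exactly at distinct loci in a single genome will become one node. A drifting ratio will be annotated as a possible mixture of strains.
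2. Variants that closely match different taxa and poorly match each other's genomes will remain two nodes, regardless of ratio. Poor means well beyond the divergence among copies in those genomes, typically around 1% or less. Their link will be described as interaction or shared habitat, which we cannot distinguish.
3. Near-identical variants with no genome in common will be left open, since assemblies can collapse copies and an infant's strain may be unsequenced.

For each combined node, we will compare read and copy ratios and screen for stools where only one member is abundant. Combinations in poorly sequenced groups will be provisional.

We will then calculate associations per organism twice, with open pairs combined and divided. The rules have unknown error rates, and references show only that sharing a cell is possible. If the weaning conclusion hinges on particular pairs, we will sequence isolates from those infants.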